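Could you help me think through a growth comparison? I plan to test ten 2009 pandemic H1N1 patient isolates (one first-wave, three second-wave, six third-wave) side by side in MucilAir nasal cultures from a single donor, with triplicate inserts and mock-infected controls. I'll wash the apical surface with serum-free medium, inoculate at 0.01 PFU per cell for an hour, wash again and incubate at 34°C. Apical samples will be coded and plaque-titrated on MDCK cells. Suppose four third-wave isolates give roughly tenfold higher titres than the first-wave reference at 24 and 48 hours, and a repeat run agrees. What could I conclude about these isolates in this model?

Donor dependence is the first thing I'd weigh, since nasal cultures differ in ciliation, receptor distribution and interferon response. Here, though, every isolate meets the same donor's tissue, so a generally permissive or restrictive donor shifts them all together. Creating your result would take a tenfold donor-specific advantage for four isolates over a close relative. The size of the gap could well vary between donors, but that limits how far you generalise without undermining the comparison in this tissue.

I'd also consider whether the isolates plaque with different efficiencies on MDCK cells. Provided the stocks were titrated in the same assay, both input and output are in the same units, so a constant difference largely cancels during exponential growth. It is unlikely to explain a repeatable tenfold gap at both times.

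You could conclude that these four third-wave isolates reproducibly yield about tenfold more infectious virus than this first-wave reference at 24 and 48 hours in this donor's nasal epithelium at 34°C, consistent with an early replication advantage. With one first-wave isolate, and two third-wave isolates not showing that advantage, keep the claim to those isolates. It doesn't establish a difference between whole waves, or in transmission or severity.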